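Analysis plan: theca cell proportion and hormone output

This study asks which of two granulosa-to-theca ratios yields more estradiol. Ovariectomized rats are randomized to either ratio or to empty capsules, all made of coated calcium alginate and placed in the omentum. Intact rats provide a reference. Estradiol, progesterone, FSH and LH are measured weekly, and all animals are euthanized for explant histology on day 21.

Calcium alginate implants can show a selective estradiol decline beginning around day 40-60, possibly through calcification. These implants come out on day 21, well before that window, so no strontium arm or late-loss analysis is needed.

We will fit the usual mixed model to estradiol, with group, day and their interaction as fixed effects and rat as a random effect. We will report the difference between ratios with its 95% confidence interval. Conclusions will cover three weeks only. Because durability varies across laboratories, longer use would require weekly estradiol checks through day 90.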